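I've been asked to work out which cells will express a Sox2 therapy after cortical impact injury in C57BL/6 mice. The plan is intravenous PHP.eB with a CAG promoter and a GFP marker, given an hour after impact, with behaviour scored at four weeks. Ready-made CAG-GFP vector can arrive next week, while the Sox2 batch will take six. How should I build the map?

The quick route would have me measure one cargo and report on another. That treats the cargo as a passenger. But a transcription factor changes the cells it enters, and this vector has to pass through vessels already disturbed by injury, so I can't assume that the visible pattern will stay put.

In mouse stroke it doesn't. Intravenous PHP.eB carrying only GFP gives about half endothelial labeling at a week, while adding NeuroD1 leaves around 1%. Since nobody knows why, I can't transfer either the size or the direction to trauma, CAG and Sox2. I only suspect that the ready-made vector would exaggerate vascular expression and point us at the wrong cells.

Still, a reporter with the right capsid and promoter can be badly wrong, so I'll wait and map the Sox2 construct in injured mice at the treatment dose, route and time. Injured and healthy GFP-only groups will run alongside, which should show whether cargo or injury shifts the pattern. I'll collect on days 3, 7 and 28, and co-stain GFP with Sox2, CD31, NeuN, GFAP, Iba1 and Olig2. Because Sox2 might alter cell identity, I'll add independent lineage tracing.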